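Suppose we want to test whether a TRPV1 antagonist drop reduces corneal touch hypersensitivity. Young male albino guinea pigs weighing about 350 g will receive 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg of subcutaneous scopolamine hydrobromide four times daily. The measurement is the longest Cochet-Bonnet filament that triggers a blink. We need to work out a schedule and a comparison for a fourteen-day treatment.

A longer filament is softer, so define excess sensitivity as E = model blink length minus saline control blink length. Testing relief requires E to be positive at baseline and to stay positive without treatment.

Induction does not simply raise E. Practical experience puts it well below zero around day 10, when corneas are swollen, sometimes ulcerated and almost numb. A baseline after a week or two can therefore have the wrong sign. With unchanged dosing, E is positive from day 21 through day 35.

It follows that we should induce through the numbness as welfare allows, with veterinary monitoring and humane endpoints, and take the baseline on day 21. We randomize once E is positive and ulcers have largely healed, then treat on days 22 through 35 while inducing. This is a working schedule, although it has never been compared with alternatives.

Because E tends to keep rising, the treatment effect is untreated model length minus treated length on the same day. Injury also shortens blink length, so we accept a positive difference as benefit only when surface and nerves have not worsened.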